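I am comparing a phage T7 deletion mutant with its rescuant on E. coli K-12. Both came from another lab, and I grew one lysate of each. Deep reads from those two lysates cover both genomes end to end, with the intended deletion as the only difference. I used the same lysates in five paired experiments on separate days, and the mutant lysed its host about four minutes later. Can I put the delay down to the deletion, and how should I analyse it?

Yes, you can. Such attributions go wrong when stocks checked only at the target carry different mutations elsewhere. Your reads already compare the whole genomes of the very lysates you assayed, and they match outside the edit, so further sequencing is unnecessary.

Subtract the rescuant's lysis time from the mutant's for each day. Report the mean difference with its 95% confidence interval, which for five pairs is the mean plus or minus 2.78 standard errors. Attribute the delay to the deletion, bearing in mind that it may also affect adjacent genes.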